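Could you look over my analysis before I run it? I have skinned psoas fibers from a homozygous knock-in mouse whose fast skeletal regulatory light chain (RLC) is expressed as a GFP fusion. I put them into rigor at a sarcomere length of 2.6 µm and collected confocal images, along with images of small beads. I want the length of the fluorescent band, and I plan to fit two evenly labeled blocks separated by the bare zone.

Go ahead with that model. Uneven labeling is a concern when RLC is partially exchanged into rigor muscle, where it tends to favor sites outside filament overlap, probably because they are easier to reach. Even there, reports are mixed and each preparation needs checking. Your label was built in as the filaments assembled, so it never had to enter a rigor lattice.

Measure the point spread function from your beads, convolve the two uniform blocks with it, and fit their outer edges, shared amplitude and background. Inspect the residuals as usual, then report the distance between the outer edges.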